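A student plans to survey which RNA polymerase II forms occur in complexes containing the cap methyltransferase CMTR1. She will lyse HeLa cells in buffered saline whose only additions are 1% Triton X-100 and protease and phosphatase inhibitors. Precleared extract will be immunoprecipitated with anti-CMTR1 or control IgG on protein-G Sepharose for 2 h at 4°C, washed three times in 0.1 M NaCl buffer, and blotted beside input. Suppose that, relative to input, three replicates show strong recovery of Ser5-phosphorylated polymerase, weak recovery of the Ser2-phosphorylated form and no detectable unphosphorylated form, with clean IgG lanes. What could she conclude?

She could conclude that CMTR1-containing complexes in these extracts preferentially include Ser5-phosphorylated polymerase II, with less of the Ser2-phosphorylated form and no unphosphorylated form at her detection limit.

Comparing each form with its own input allows for differences in abundance and antibody sensitivity. The clean IgG lanes argue against nonspecific sticking, the phosphatase inhibitors help preserve the marks, and the pattern holds in three replicates. It also makes biological sense, because Ser5 phosphorylation peaks early in transcription, when the cap is made and methylated. The weak Ser2 signal could come from polymerases carrying both marks.

Since the extract was not treated with RNase, nascent RNA might help hold CMTR1 and polymerase together. That would matter for a claim of direct binding, which a co-immunoprecipitation from extract cannot establish anyway. Her question is which forms occur in the complexes, and a polymerase linked to CMTR1 through its own transcript is still part of such a complex. Her finding of preferential association with the Ser5-phosphorylated form stands.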